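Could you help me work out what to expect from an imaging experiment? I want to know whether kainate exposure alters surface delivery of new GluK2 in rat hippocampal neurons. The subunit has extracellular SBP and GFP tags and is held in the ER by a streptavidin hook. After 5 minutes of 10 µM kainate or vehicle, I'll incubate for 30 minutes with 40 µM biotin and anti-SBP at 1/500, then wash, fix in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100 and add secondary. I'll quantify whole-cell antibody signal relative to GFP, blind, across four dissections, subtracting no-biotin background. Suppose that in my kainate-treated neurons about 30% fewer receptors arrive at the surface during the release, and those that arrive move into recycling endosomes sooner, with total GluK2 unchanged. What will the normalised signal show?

The obvious expectation is that antibody signal relative to GFP will fall by about 30% after kainate. Only receptors that reach the surface expose SBP to the antibody in the medium, and the GFP denominator is unchanged because total GluK2 is unchanged.

What could undo that is the faster internalisation. If you measured only what remained on the surface at the end, receptors that had arrived and left would be missed, and the drop would exaggerate the delivery defect. For that to happen here, internalised receptors would have to be hidden from the secondary, lose their antibody, or escape labelling altogether.

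Your protocol deals with the first, because the primary is present throughout the release and travels inside with the receptor. You then permeabilise before adding secondary and measure the whole cell, so a labelled receptor in an endosome counts just as one on the surface does. Receptors still in the ER or Golgi stay unlabelled because free primary is washed away before fixation.

Loss of antibody should be small too. Recycling endosomes are only mildly acidic and are not a degradative compartment, and since export from the ER and through the Golgi takes up much of the 30 minutes, most labelled receptors will have been inside only briefly. Escaping labelling would require surface visits that are short compared with antibody binding, which takes roughly minutes. A few receptors may slip through, but kainate receptors generally stay on the surface for minutes or longer, and those that recycle get another chance to bind.

The straightforward reading therefore holds. After subtracting the no-biotin background, expect the kainate group to sit at about 0.7 of vehicle, reflecting reduced cumulative surface delivery. Earlier entry into recycling endosomes will make more of the signal appear in intracellular puncta, with little effect on the whole-cell total.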